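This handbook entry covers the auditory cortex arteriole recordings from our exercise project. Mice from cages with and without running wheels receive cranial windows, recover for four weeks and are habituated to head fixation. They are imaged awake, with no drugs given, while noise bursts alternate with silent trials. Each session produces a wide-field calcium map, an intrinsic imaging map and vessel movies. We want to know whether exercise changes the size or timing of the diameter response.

The natural first move is to average the trials, calculate percentage dilation and compare the groups. For these recordings, that is correct.

It would be unsafe in mice sedated with chlorprothixene, which can suppress nearly all arteriolar dilation while wide-field calcium still looks normal. When animals cannot be awake, the remedy is about 1% isoflurane without that sedative, which gives a later but preserved response, with blunting reported above about 1.5%. Our mice receive no drugs during imaging, so the preparation needs no change.

1. Identify responsive cortex and its arteries from the maps. Including veins or unresponsive regions would dilute the measurement.
2. Select similar vessel diameters and depths in both housing groups. Deeper segments can respond a few tenths of a second earlier, which could be mistaken for an effect of exercise.
3. Use 2 seconds of white noise at 80 dB throughout. In awake mice, this generally evokes more dilation than a very short burst.
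4. Set the peak window and trial spacing from our awake pilot traces, so that the peak is captured and the vessel recovers before the next sound.
5. Review movement during each trial and apply the same exclusion rule to both groups, because movement can alter diameter and shift the image.
6. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Keep baseline diameter, onset time and peak time alongside it, since a percentage alone conceals differences in resting size and speed.
7. Confirm that responses in the mice without wheels clearly exceed silent-trial fluctuations. Findings on these preparations, including the drug effects, vary from lab to lab, so each setup needs its own check.
8. Summarise by mouse and compare the groups as usual, because vessels within one animal are not independent. Interpret the result at face value, with its confidence interval.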